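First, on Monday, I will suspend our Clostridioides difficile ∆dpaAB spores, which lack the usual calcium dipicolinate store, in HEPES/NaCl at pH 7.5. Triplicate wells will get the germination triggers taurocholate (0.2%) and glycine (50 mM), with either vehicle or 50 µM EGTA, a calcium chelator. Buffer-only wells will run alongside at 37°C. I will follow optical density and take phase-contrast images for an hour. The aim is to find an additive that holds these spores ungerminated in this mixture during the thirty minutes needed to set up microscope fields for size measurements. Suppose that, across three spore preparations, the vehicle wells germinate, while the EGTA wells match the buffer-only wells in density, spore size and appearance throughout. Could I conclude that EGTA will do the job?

Optical density and phase contrast both report how spores interact with light, so can they reveal germination in this mutant? Much of the usual density drop comes from releasing calcium dipicolinate and taking up water. These spores lack that store, so their signal could be smaller, and a flat trace alone might mean little. But the supposed result includes vehicle wells that detectably germinate. The same spores therefore give a readable change, and the images provide a separate check on size.

Could EGTA let germination start while hiding its appearance? An early signalling step might occur unseen. Once the cortex is degraded, however, the core takes up water and expands, changing size and refractility. Spores matching buffer-only controls in density, dimensions and appearance have not undergone the changes that would spoil a size measurement. Any invisible commitment would matter for a claim about mechanism or behaviour after washout, and neither is proposed.

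Is it plausible that 50 µM chelator works beside 50 mM glycine? EGTA need only capture trace calcium, and at pH 7.5 it binds calcium far more tightly than glycine does. The mutant also lacks the large store whose release could overwhelm it. Whether calcium removal really explains the block does not affect its usefulness here. Nor is acidification a serious alternative, since so little EGTA releases too few protons to shift ordinary HEPES buffer appreciably.

Would the hold last reliably through setup? The test uses the intended mixture at 37°C for an hour, twice the time needed. Three preparations guard against an unusual batch, while comparison with buffer-only wells would expose swelling or shrinkage caused by the additive itself.

Yes, given those results, I would conclude with good confidence that 50 µM EGTA holds these spores ungerminated in this mixture for the thirty minutes required. The experiment directly tests the intended use, so Monday's work can go ahead as planned.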